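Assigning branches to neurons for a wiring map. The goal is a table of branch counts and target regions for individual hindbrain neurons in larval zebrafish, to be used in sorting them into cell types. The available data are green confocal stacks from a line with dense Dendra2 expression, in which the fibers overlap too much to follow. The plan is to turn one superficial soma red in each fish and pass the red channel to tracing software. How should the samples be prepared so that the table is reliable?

Label each soma by primed conversion, and verify that it is the only red cell before tracing. Ordinary 405 nm conversion also labels cells along the beam, and software can merge their fibers into one neuron with false branches and targets.

An unmodified confocal is enough, provided that the objective is about NA 1.30 and the soma is shallow. Expect conversion over roughly 4 µm axially at 20 µm depth, and about twice that at 50 µm. Apply 473 nm at 2–4 µW together with 635 nm at 1–2 mW, measured at the sample, for a ratio around 1:500. Scan a central 4–5 µm circle at about 2 µs per pixel for several seconds to a minute. Build brightness with longer or repeated scans, because stronger blue bleaches the label.

View a 559 nm stack from the side and exclude fish with additional red somata. This check matters because the widths are gel estimates and success rates in animals are unknown. Allow 2–4 hours for neurites to fill, then acquire the tracing stack.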